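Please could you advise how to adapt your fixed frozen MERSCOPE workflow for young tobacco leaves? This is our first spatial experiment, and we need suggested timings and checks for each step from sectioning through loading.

Start with a small pilot, concentrating on adhesion and autofluorescence. These timings are starting points rather than a validated tobacco protocol. They follow the original chemistry, so check your kit guide, since some versions anchor and clear before hybridisation.

1. Use leaf pieces vacuum infiltrated with 4% paraformaldehyde and protected in sucrose. Equilibrate blocks at about −20 °C for 30 minutes and cut at 10 µm. Check morphology and RNA quality on spare sections, aiming for DV200 above 60%.
2. Mount within the imageable area and dry for 20 to 30 minutes. If trial sections lift, try polylysine coating and a 15-minute post-fix.
3. Wash three times for five minutes in RNase-free PBS, then leave in 70% ethanol overnight at 4 °C. Refresh it if green colour remains.
4. Photobleach in 70% ethanol for three to eight hours, comparing autofluorescence before and after at identical settings. Keep the images to learn what background is acceptable. Skip the mammalian cell boundary stain.
5. Rinse, incubate in formamide wash buffer for 30 minutes at 37 °C, then hybridise for 36 to 48 hours at 37 °C in a humid chamber. Wash twice for 30 minutes at 47 °C, never letting sections dry.
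6. Embed in gel for about 90 minutes using fresh ammonium persulfate. Check that it is set, flat and free of bubbles.
7. Clear with proteinase K for 24 hours at 47 °C, then hold in clearing buffer without enzyme at 37 °C for one to four days until your run. Cell walls resist digestion, so usable sections may never turn transparent. Judge readiness by low fluorescence background and DAPI staining, and agree this with your core beforehand.
8. On the run day, recheck autofluorescence and photobleach for another three hours if it is high. Wash, stain with DAPI and PolyT for 15 minutes, and wash in formamide buffer for ten. Rinse, confirm sharp nuclei and attached gel, then load promptly, checking the chamber for bubbles.

Before using your panel, run sample verification with a tobacco-compatible probe. If spots are sparse despite good RNA, test 10 to 30 minutes of cellulase and pectinase with RNase inhibitor before hybridisation. Mount several leaf strips together, because each cross-section gives very little area.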